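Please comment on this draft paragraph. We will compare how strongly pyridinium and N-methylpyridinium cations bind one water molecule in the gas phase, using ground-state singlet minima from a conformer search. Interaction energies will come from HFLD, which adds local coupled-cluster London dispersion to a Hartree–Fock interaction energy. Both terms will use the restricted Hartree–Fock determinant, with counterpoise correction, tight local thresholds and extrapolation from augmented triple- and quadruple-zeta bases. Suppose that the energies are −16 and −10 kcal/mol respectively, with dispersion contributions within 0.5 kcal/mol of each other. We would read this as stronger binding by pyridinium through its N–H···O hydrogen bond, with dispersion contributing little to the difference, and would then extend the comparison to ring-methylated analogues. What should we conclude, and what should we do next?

Your comparison rests on a 6 kcal/mol gap, made up of a Hartree–Fock difference and a dispersion difference. The question is whether anything could produce that gap without a real difference in binding.

A poor reference determinant could, but both cations and water are ordinary closed-shell species, and these singlet complexes involve no bond breaking. Restricted Hartree–Fock is appropriate. Proton transfer would make the fragment definitions ambiguous, but pyridine is known to be far more basic than water in the gas phase, so the proton should stay on nitrogen. Basis superposition and local truncation errors should be well below the gap with your settings, and the conformer search addresses the chance of comparing the wrong structures.

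The more serious candidate is what HFLD omits. It adds dispersion but leaves electrostatics and induction at the Hartree–Fock level, which is known to overestimate water's dipole somewhat. That could shift either energy by around 1 kcal/mol. Both complexes pair a singly charged cation with the same water molecule, however, so the errors should partly cancel, and I see no plausible way for them to supply 6 kcal/mol.

Interaction energies also exclude monomer deformation and zero-point motion. These partners are fairly rigid, and the extra vibrational cost of the tighter complex should trim its advantage only modestly. Your values should keep the name interaction energies, but the ordering should carry over to binding.

As for the interpretation, dispersion accounts for at most 0.5 of the 6 kcal/mol, or about 8%, leaving at least 5.5 in the Hartree–Fock term. That is what one expects when water can approach an exposed, strongly polar N–H group in one cation but must settle for weaker C–H contacts in the other. Dispersion may still stabilise each complex appreciably, which your wording allows.

I am confident that, given those results, you can conclude that pyridinium binds water more strongly through its N–H···O hydrogen bond, with dispersion contributing little to the difference. Keep the paragraph and proceed to the ring-methylated analogues with the same protocol.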